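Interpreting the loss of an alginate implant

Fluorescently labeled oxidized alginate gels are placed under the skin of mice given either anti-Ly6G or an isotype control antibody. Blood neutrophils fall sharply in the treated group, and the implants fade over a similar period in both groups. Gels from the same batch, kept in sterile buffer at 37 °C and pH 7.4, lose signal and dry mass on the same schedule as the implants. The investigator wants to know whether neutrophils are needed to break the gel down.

Compare the degradation curves in the usual way and, if they agree within useful limits, report that this gel does not need neutrophils to degrade.

More work would be necessary for an oxidation-sensitive material, such as a hyaluronic acid gel that lasts in buffer but disappears in tissue. Antibody treatment leaves some neutrophils at an implant, and those few may supply enough oxidant to keep degradation going. An unchanged curve then settles little until the oxidative burst has been disabled and the cells have been ablated and allowed to return. This alginate, however, breaks down just as quickly in buffer containing no cells. Hydrolysis accounts for the rate, so there is no extra loss for surviving neutrophils to explain.

The analysis has four steps.

1. Subtract background from each reading and divide by the same gel's background-corrected early baseline. Use the same baseline time for implants and buffer samples.

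2. Find when each gel reaches 50% signal, interpolating between the readings on either side. Note any initial plateau.

3. Calculate the difference in mean half-life between the antibody groups, with a confidence interval. Treat the mouse as the experimental unit, averaging gels carried by the same animal. Small groups may leave a modest difference undetected, so state what the interval allows.

4. Plot the buffer curve beside the implant curves, and report the dry masses and blood counts. The masses show that fading reflects loss of material, and the counts show that the antibody acted.

The report can say that neutrophil depletion did not appreciably alter degradation and that hydrolysis is sufficient to explain the observed loss. Oxidase-deficient mice and irradiation are unnecessary for this question. The conclusion applies to this formulation at this site, and a change in crosslinking chemistry calls for a fresh buffer comparison.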